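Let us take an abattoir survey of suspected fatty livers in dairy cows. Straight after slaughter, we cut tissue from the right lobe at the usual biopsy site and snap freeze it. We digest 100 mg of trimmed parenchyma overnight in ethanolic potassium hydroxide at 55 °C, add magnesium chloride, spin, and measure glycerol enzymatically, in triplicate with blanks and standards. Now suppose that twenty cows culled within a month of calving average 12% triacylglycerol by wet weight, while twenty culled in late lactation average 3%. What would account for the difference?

We are most likely seeing fat mobilised during the negative energy balance of early lactation. Around calving, energy demand outruns intake, so adipose tissue releases fatty acids. The liver takes up more than it can oxidise and re-esterifies the surplus, which accumulates because cattle export very low density lipoprotein slowly. By late lactation, intake has caught up and the stored fat has largely cleared. We might wonder whether one site represents the whole organ, but this infiltration is diffuse and we sampled both groups identically, so modest differences between lobes could not create a fourfold gap. At 12%, our fresh culls average above the usual 10% threshold for severe fatty liver.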